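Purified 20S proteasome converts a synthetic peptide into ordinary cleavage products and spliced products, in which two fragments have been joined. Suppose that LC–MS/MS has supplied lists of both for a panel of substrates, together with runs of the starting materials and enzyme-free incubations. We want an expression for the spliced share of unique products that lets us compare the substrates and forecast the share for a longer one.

Calculate the spliced fraction separately for products that retain a substrate end and products that do not, then weight the two by their prevalence. This follows from how the fragments form.

A linear substrate has two ends at any length. One cut releases an end fragment, whereas an internal fragment requires two. End fragments are therefore more abundant and probably feed splicing preferentially. Counting possible pairings ignores this unequal supply and wrongly predicts a share that rises with length.

1. Establish which products to count. Use an early time point, such as two hours, to limit re-entry, and remove products found without enzyme. Synthesis impurities can yield apparent splices only once digested, so also search the starting material for faulty precursors, especially deletions, and exclude products sharing their junctions. Confirm key products with independently synthesized substrate.

2. Classify each product as terminal if it contains the substrate's first or last residue, in either splice partner, and otherwise as internal. Flag ambiguous mappings.

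3. Of N unique products, let a fraction w be terminal. If the terminal and internal spliced fractions are T and I, the spliced count is NwT + N(1 − w)I. Dividing by N gives the share, S = wT + (1 − w)I.

4. Rearrange this to S = I + w(T − I). Lengthening adds interior and lowers w. Because T exceeds I, S falls toward I.

5. To forecast, take w from a pilot digest. Without your own values, start from T = 0.5 and I = 0.13. Assuming w = 0.1–0.3 near 40 residues gives about 17–24%.

6. Use internal products for splice-site preferences or to approximate protein degradation. Expect to lose around two thirds of spliced identifications, and favor long substrates.

7. Plot w, T and I against length, resampling whole substrates for uncertainty. If T or I drifts, use length-specific values.

The starting values rest on thin evidence, especially beyond 35 residues, and depend on the pipeline. S measures sequence diversity and estimates neither molar yield nor HLA presentation.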